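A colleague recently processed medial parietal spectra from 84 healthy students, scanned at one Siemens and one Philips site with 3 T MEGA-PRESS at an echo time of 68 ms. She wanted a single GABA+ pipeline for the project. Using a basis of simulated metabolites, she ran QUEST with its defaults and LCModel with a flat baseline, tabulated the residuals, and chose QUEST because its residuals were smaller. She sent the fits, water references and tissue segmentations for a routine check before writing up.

Most people would start by comparing residuals, as she did, but here that can reward the wrong behaviour. Her basis has nothing for the macromolecules that make up roughly half the 3.0 ppm peak, or for the unexplained feature at 3.2 ppm. Default QUEST tends to widen GABA across both, probably overestimating GABA+ and obscuring differences between students. Flat-baseline LCModel tends to leave obvious peaks behind while keeping most of the 3.2 ppm signal out of the estimate.

My main request is a figure. For each program and vendor, she should superimpose the mean spectrum, every component, the baseline and the residual. The Siemens panels deserve particular attention, as the feature is usually largest there. A component reaching across 3.2 ppm counts against a fit, as does a baseline lifting under 3.0 ppm. If only LCModel avoids both, it is the better existing choice.

I would then refit with a stiff baseline and a 3.0 ppm macromolecule Gaussian, scaled to two protons and 14 Hz wide at half maximum, reporting its sum with GABA. Agreement between programs may improve a little. The figure must be redrawn, since this component can also take up the neighbouring signal.

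Finally, she should test whether each method recovers the higher GABA content of grey matter. Starting from water-referenced values with no tissue correction, she should scale each method's values at each site by global median ÷ site median. She can then exclude bivariate outliers, calculate Spearman's correlation with grey matter fraction, and resample students to obtain intervals for the differences between methods. A clearly weaker method should be distrusted.

With 84 students, only large differences will show, so a tie leaves the decision with the figure. Neither check proves accuracy, and these tendencies are known mostly for default settings, so any tuned fit needs its own inspection.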